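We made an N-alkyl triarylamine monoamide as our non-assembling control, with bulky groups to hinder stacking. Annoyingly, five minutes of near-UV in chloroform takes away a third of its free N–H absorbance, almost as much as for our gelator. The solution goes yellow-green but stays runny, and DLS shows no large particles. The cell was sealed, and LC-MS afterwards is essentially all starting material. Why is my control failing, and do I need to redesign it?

Your control is probably fine, and I wouldn't redesign it. A runny solution with no large particles suggests that it isn't assembling and that the IR assay is responding to something else.

The yellow-green colour points to triarylamine radical cation, formed as chloroform is reduced and releases chloride. Chloride binds amide N–H, and oxidation itself shifts the band. In trisamides, a few percent of radicals can affect several times as many molecules, apparently by associating with neutral ones, though your hindered monoamide may differ. Clean LC-MS fits this, because the radical can revert to starting material during dilution and analysis. Small hydrogen-bonded oligomers that DLS misses are a less likely contributor.

Three checks should sort this out:

- Look for oxidised species near 3200 (very broad) and 1566 cm⁻¹ (sharp), as opposed to stacks near 3290 and 1655 cm⁻¹. Confirm the assignment by following the radical by UV-vis-NIR, then add a mild reductant such as decamethylferrocene. N–H recovery as the radical band disappears implicates oxidation, while persistent loss fits chloride, which remains behind.
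- Titrate 0.1 to 2 equivalents of dry tetrabutylammonium chloride into the control in the dark. Reproducing the shifted band supports chloride binding, and this is a quick test.
- If neither explains it, compare DOSY before irradiation and after reduction to look for persistent oligomers.

Run the first two on your gelator as well, since much of its N–H loss may have the same origin, making it only an upper bound on hydrogen bonding. Don't simply subtract the radical percentage, or the control, which may oxidise to a different extent. Base the assembly claim on scattering or rheology, supported by microscopy and stack bands growing beyond a dark sample's, and keep this compound as your negative control for those measurements.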